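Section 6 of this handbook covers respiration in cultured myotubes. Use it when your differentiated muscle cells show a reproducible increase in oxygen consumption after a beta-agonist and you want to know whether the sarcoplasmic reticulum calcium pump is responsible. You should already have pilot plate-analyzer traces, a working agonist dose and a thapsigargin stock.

1. Record untreated respiration (B), and never pretreat the plate. Thapsigargin may raise resting respiration, and you need this reading to see it.
2. Inject thapsigargin or vehicle, then read every six minutes for about an hour (D). Inspect D − B, because the limited evidence for a shift comes from adipocytes and muscle may differ.
3. Inject the agonist and read through the peak (P), so that you capture the full response.
4. Add oligomycin to test ATP linkage, then antimycin A to reveal non-mitochondrial consumption.
5. Calculate the sensitive fraction from group means as 1 − (P − B)drug / (P − B)vehicle. This choice matters most, because subtracting D or drug-only wells turns any resting rise into apparent inhibition.
6. Infer dependence only if P − B falls without toxicity, since injured cells also respire less.
7. Check headroom with FCCP in parallel wells, include a known blocker of the response, and confirm by knockdown and calcium chelation. A ceiling, compensation or albumin binding of the drug could hide real dependence.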